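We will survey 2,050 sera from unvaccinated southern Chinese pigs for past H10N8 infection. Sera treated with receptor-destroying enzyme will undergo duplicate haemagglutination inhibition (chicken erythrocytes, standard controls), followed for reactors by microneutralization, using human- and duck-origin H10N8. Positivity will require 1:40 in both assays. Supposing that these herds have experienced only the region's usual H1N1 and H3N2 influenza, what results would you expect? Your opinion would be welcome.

The antibodies in these sera would have been raised against H1N1 and H3N2, so the question is whether they, or anything else in pig serum, could pass both H10N8 tests. Haemagglutination inhibition mainly detects antibodies to the haemagglutinin head, where H10 differs greatly from H1 and H3. H3 and H10 both belong to group 2 and share stalk epitopes, so some cross-neutralization is possible. However, stalk antibodies generally do not inhibit haemagglutination, and sera must pass that screen first. Neuraminidase antibodies can interfere sterically when the neuraminidase is shared, but N8 is distinct from N1 and N2. Antibodies to conserved internal proteins register in neither assay.

Nonspecific serum components are the other possible source of signal. Receptor-destroying enzyme removes most sialylated inhibitors, and the usual subsequent heating inactivates the enzyme and complement while leaving IgG intact. Some inhibitory activity may survive in a few of 2,050 sera, giving titres of 1:10 or 1:20 and occasionally 1:40. A false positive would require it also to block infection at 1:40, which should be rare. Natural agglutinins against chicken erythrocytes also survive treatment, but these mask inhibition, show up in serum-only controls and can be removed by adsorption with erythrocytes.

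The expected result is therefore no confirmed positives against either the human-origin or the duck-origin virus, even if many pigs have high H1 or H3 titres. A handful of weak screening reactors, possibly differing between the two antigens, would be unsurprising and should fail microneutralization. Zero of 2,050 would give an upper 95% bound on seroprevalence of roughly 0.15%, somewhat higher after allowing for clustering by herd. The design is sound, and a reproducible double positive would merit investigation as exposure to an H10 virus, although these assays would not establish that its neuraminidase was N8.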